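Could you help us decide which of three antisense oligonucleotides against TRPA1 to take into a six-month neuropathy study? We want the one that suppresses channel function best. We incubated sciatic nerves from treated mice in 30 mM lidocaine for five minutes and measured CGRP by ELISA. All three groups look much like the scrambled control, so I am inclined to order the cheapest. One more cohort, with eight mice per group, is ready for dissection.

Stimulate the whole remaining cohort with 10 mM lidocaine before you order anything. At that concentration, losing either TRPA1 or TRPV1 removes roughly nine tenths of evoked CGRP, so good knockdown should show. At 30 mM, normal nerves release less, and a channel-independent route, fed partly by internal calcium stores, appears. Even complete knockouts then resemble controls, so your present tie cannot rank the candidates. Expose each nerve once for five minutes, subtract its preceding buffer fraction, and favour the oligonucleotide that most reduces release relative to the scrambled control.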